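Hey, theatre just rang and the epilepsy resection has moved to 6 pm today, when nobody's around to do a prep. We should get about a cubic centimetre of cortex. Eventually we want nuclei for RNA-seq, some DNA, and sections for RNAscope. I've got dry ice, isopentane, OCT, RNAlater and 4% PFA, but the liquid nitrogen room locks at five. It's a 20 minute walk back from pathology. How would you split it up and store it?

I'd freeze nearly all of it tonight in isopentane on dry ice, since fresh frozen tissue suits all three uses. Take everything to pathology and freeze there if allowed, chilling the isopentane for 15 minutes first. Otherwise, carry it back in a sealed tube on wet ice.

Cut slices 3 to 4 mm thick, running from pia to white matter, and blot them. Embed one in OCT for RNAscope, noting its orientation. Freeze the rest bare for about a minute, as 50 to 100 mg pieces for nuclei and 25 mg for DNA.

Store at -80 in prelabelled, prechilled tubes, letting the isopentane evaporate before capping. Dry ice overnight is also fine.

Skip RNAlater, which compromises nuclei preps. PFA is only worthwhile if someone can move a slice into sucrose tomorrow.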